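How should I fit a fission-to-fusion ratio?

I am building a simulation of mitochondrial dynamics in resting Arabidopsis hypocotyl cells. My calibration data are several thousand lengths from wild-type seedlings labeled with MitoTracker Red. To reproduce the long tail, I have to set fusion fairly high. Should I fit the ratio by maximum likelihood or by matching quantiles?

Replace the calibration data before choosing an estimator. This stain can shift Arabidopsis mitochondria toward longer shapes relative to fluorescent protein labels. Either fitting method would turn the extra length into more fusion or less fission, and thousands of objects would only make the wrong ratio more precise.

Get hypocotyl images from an unstained, stable matrix reporter line, using one cell layer and a consistent light history. Fit those lengths, bootstrapping whole seedlings for uncertainty. Quantile matching is reasonable if your likelihood is intractable. Repeat with an outer membrane marker to see whether the ratio depends on the reporter.

To learn whether your old data are usable, have reporter siblings processed with and without dye, under otherwise equal handling. Segment only the protein signal. From group averages of seedling medians, obtain 100 × (stained / mock − 1) and its interval. Also fit each group separately, because medians can miss changes in the tail.

Don't simply shrink your lengths by a guessed percentage. Little is known about the effect's size, and its cause is unsettled.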